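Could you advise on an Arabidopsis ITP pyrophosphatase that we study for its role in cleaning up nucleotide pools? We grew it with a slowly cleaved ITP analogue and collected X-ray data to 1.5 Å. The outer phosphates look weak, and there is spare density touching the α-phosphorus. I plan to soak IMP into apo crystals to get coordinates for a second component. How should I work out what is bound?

Take those coordinates from your analogue co-crystals, aged without fresh analogue until omit maps lose the outer phosphates but keep the monophosphate. IMP formed there may hold its inverted pose, even with no ordered metal or leaving group. Added IMP may settle differently, leaving your spare density looking like an intermediate. Build the aged product from its own density, then refine it at 1 − q alongside substrate at q. This behaviour is known from just one dUTPase, so keep your soak and check which reference puts an oxygen in the peak.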